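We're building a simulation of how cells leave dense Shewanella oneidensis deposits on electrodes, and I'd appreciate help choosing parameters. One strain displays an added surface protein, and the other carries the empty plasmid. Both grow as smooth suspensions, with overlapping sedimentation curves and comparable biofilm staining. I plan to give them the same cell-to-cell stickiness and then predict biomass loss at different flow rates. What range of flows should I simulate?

Your predictions at every flow will depend on that shared stickiness value, and your data do not yet justify it. Sedimentation tells you whether swimming cells gather into clumps, and staining requires them to colonize a surface. Your model concerns cells escaping from a crowd. A protein can slow that escape while leaving both measurements unchanged, so test it first.

1. Confirm that the protein is exposed on the cells, and decide how large a dispersal difference would matter to you.
2. Harvest both strains late in exponential growth, diluting with medium to OD600 0.5.
3. Load 5 mL into matching 15 mL tubes and compact the cells at about 3,200 × g for 5 minutes at 4 °C.
4. Carry the tubes straight to a roller with the supernatant still in them. Above all, resist the habit of resuspending, which would pull apart the very contacts you want to test.
5. Run the roller at 33 rpm at room temperature. Measure OD600 in three 100 µL aliquots from the top at 0, 30, 45, 60, 90 and 120 minutes.
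6. Only then homogenize the contents. Unequal total ODs would warn you that growth or lysis may explain a difference.
7. Repeat with fresh cultures for a minimum of three experiments, running four-hour settling tubes alongside.
8. Integrate each curve as Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Apply one-way ANOVA with Tukey's test, treating experiments as the replicates.

The procedure has not been widely validated. If your control falls apart immediately or barely moves, change the spin or sampling times until you get a gradual rise.

A shared parameter is reasonable if the confidence interval for the area difference sits within your chosen margin. If the displaying strain's area is smaller, or the result is uncertain, explore separate cohesion values when you sweep flow rates. Don't convert the area into a bond force, since packing and attachment to the tube can also influence it.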